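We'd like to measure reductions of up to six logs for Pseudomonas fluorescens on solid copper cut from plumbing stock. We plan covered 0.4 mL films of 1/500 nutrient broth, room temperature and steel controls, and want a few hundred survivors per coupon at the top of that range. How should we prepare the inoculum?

Your range calls for a heavy load of cells on a material that can keep releasing its agent. Heavy loads blunt a finite dose, but ongoing release may offset what they absorb.

A binding calculation that treats your copper as finite could therefore frighten you into a light inoculum, leaving blank plates and only lower bounds on killing.

For agar-grown E. coli, log reduction on copper can be roughly flat from 10^5 to 10^9 cfu/mL, probably thanks to fresh ions and contact killing. Even that varies between labs, and for your organism it is only a suspicion.

Start with plate-grown cells at 10^9 cfu/mL, which would leave 400 survivors after six logs. Hold pre-culture and contact time fixed, since both matter more in E. coli, where liquid growth lowers susceptibility. Then test 10^5, 10^7 and 10^9 together, from three independent cultures, at an exposure that leaves all countable. Keep the high density if the reductions agree closely enough for your purpose.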